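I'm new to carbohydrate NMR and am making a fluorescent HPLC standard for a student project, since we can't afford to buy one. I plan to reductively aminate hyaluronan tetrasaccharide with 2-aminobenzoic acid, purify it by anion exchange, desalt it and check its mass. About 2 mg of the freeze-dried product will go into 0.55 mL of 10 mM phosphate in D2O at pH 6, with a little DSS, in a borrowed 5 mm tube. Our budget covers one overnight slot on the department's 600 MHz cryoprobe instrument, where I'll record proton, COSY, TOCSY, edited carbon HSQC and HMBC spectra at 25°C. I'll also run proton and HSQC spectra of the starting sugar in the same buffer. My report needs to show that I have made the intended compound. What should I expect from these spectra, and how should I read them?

You should have plenty of signal. Assuming the usual saturated tetrasaccharide with GlcNAc at its reducing end, the product is about 898 Da, so 2 mg gives roughly 4 mM, enough for all your spectra overnight. Labelling can cleave that end residue, but your mass check would catch this. Buffer is tighter: three carboxyl groups per molecule make 12 mM, against 10 mM phosphate. If desalting leaves the free acid, the pH could fall and move peaks for reasons unrelated to labelling.

The starting sugar should show reducing-end α and β anomeric protons near 5.15 and 4.7 ppm, the latter possibly hidden by water, with carbons near 94 and 98 ppm. Reductive amination opens that ring permanently, so both should vanish. Expect only three anomeric HSQC peaks, possibly overlapping, around 4.4–4.6 and 103–106 ppm. The missing one does not mean you have lost a sugar. Its carbon is now a CH2 attached to nitrogen, at roughly 3.2–3.6 and 45–48 ppm, with the opposite sign to CH peaks in the edited HSQC. You should also see four aromatic protons between about 6.7 and 7.9 ppm and two acetyl methyls near 2 ppm. NH signals will be absent in D2O.

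The opened residue and its neighbour will no longer match the starting spectrum, so trace them by COSY and TOCSY, while the far end should barely change. A weaker second set of peaks near the label could be the C2 epimer, which has the same mass. Aromatic integrals well above four per six acetyl protens would suggest leftover label.

Go ahead, adjusting both dissolved samples to the same pH 6 reading before your slot. Build your report on the mass, the lost reducing-end signals, the three retained anomeric signals and the new CH2. An HMBC peak from those CH2 protons to the aromatic carbon near 150 ppm will be your most direct evidence of the intended bond.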